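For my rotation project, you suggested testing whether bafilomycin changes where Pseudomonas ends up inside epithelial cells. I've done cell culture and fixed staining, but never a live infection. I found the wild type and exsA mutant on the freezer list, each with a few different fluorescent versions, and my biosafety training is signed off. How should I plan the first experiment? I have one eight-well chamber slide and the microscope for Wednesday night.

Treat Wednesday as a pilot: wild type and exsA, each with bafilomycin or matched DMSO, in duplicate. Killed bacteria retain constitutive GFP, so choose an exoS-promoter GFP reporter for wild type and arabinose-inducible GFP for exsA, which can't activate that reporter. Avoid inducible GFP in wild type, since induction can reduce type III secretion and cytosolic spread.

- On Monday, seed for about 80% confluence on Wednesday, checking that the slide has a coverslip bottom.
- On Tuesday, grow both strains overnight with the appropriate selection.
- On Wednesday, switch to antibiotic-free medium with 100 nM bafilomycin or DMSO an hour before infecting at MOI 10. An OD600 of 1 is roughly 10⁹ bacteria/mL.
- After three hours, wash gently and add 200 µg/mL amikacin to kill extracellular bacteria, maintaining bafilomycin or DMSO. Include 1 µg/mL propidium iodide to flag dead cells. Thirty minutes later, bring the exsA wells to 1% L-arabinose.
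- Image four fields per well every 15 minutes for eight hours at 40x or 60x, with autofocus, 37 °C and CO₂.

Score living infected cells as vacuolar (compact, confined clusters), cytosolic (dispersed, often motile) or mixed. Expect exsA to stay vacuolar and some wild type to spread. Take short z-stacks to check they're inside. The reporter misses secretion-off wild type in vacuoles, so fix afterward and antibody-stain bacteria before and after permeabilization to count those too.

Add 50 nM LysoTracker Deep Red to one well of each pair, since losing its signal confirms the bafilomycin worked. Ask someone who does infections to join you for setup.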